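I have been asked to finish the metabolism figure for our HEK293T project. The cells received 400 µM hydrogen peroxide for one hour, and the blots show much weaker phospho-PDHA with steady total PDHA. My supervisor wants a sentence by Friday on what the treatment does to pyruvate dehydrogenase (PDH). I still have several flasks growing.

Losing an inhibitory phosphate tempts me to write "activated," but I should expect activity to have fallen. Peroxide reversibly oxidizes Cys488, Cys586 and Cys618 of the E2 subunit, DLAT, and that inhibition can override dephosphorylation. Adding an oxygen trace would settle nothing, since glutamine use can push respiration up.

Those flasks should go toward a direct assay. I will repeat the exposure at matched density, isolate mitochondria with phosphatase inhibitors, and compare PDH activity per milligram of protein with untreated cells. First I must check the buffer recipes, because a reductant could undo the inhibition before I measure it.

If activity is down, I will try dichloroacetate and Trolox separately. A deficit that survives the kinase inhibitor argues against phosphorylation, while rescue by the antioxidant supports oxidation. Results differ between labs, so I need our own measurement before claiming inhibition.

If Friday comes first, my sentence will be: "Peroxide reduced inhibitory PDHA phosphorylation; PDH activity was not measured and may nevertheless have decreased through DLAT oxidation."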